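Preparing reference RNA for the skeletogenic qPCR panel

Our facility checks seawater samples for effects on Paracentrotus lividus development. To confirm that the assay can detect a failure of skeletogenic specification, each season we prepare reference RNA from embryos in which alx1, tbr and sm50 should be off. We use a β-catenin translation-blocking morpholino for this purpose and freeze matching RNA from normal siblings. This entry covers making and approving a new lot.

The morpholino must be inside the egg before fertilization. These genes depend on β-catenin, but about 20 minutes of translation after fertilization activates them to roughly control qPCR levels. Injecting zygotes can therefore yield animalized embryos that are useless as a negative reference.

1. Inject unfertilized eggs, then add sperm. This step matters most, because fertilization starts a burst of β-catenin synthesis and the morpholino cannot eliminate finished protein.

2. Keep uninjected siblings, and block a separate group 20 minutes after fertilization. These provide a baseline and show how much expression a delay permits. Never mix the delayed group into the reference lot.

3. If you need precise timing, inject eggs with morpholino paired to a complementary photocleavable oligonucleotide. Release it with 365 nm light before fertilization or at 20 minutes. Add releases through blastula stages when recalibrating, since the earliest one giving normal expression sets an upper bound on the production needed.

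4. Validate any light release. Release before fertilization must match plain morpholino and silence a target-site reporter. Include irradiated uninjected embryos to detect light damage and unirradiated injected embryos to detect background effects. Roughly 10–40% of the latter may gastrulate late.

5. Harvest at about 10 and 15 hours, and store the samples separately, because they report activation and maintenance respectively.

6. Approve the lot by qPCR, since early and late blocks look alike. Skeletogenic expression should be essentially absent from the reference. In the delayed group it should stay within twofold of controls, while foxA and gcm fall more than twofold, confirming an active morpholino.

7. Check tbr in situ, because pooled RNA hides spatial defects. Patchy positive cells remaining in the epithelium suggest a late block.

These timings have little replication and come from photorelease, so use step 2 to verify them for direct injection. Recalibrate for another temperature or species. They describe protein production and do not apply to reagents that sequester or destroy existing β-catenin.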